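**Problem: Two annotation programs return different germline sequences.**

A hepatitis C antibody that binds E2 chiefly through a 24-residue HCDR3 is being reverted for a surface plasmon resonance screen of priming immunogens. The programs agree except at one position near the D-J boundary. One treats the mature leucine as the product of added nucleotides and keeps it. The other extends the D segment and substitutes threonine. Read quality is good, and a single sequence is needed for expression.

**Diagnosis:** The telling detail is that the antibody will screen priming immunogens, so it has to represent precursors shared across people. Both programs are trying to reconstruct one rearrangement in one patient. Across a population, trimming, added nucleotides and differing J contributions may make some third residue more common than leucine or threonine. Defaulting to leucine risks overstating how well the immunogens bind.

**Remedy:**

1. Collect heavy-chain repertoires from several donors never exposed to hepatitis C. Depth matters, as a million sequences may contain no relevant precursor.
2. Return the unambiguously templated D and J positions to germline.
3. Define an amino acid pattern spanning the D motif through the J-encoded end of HCDR3, with exact spacing and an anchored end. Let the contested position match any residue, and let mutated D positions match germline or mature residues.
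4. Scan HCDR3s of 24 residues, leaving the V-D junction unrestricted. Extend to neighboring lengths if the yield is poor.
5. Reduce the matches to one entry per clonotype per donor. At the open position, calculate frequency = residue count / total matches for all twenty amino acids.
6. Express the version with the highest-frequency residue, whether or not either program proposed it.

**Verification:** The leading residue should recur in separate donors and unrelated clonotypes. Repeat the tally with each donor excluded. If the leader changes, the margin is narrow or the matches are few, record the assignment as uncertain. Weaker binding in the screen is no reason to restore leucine, because it may reflect an obstacle the vaccine will really face.

**Cautions:** Experience with this remedy is limited to one site in one antibody, and better priming in humans is unproven. The construct may retain mature residues elsewhere and cannot cover natural diversity. Even tight binders should later be checked against a range of repertoire-derived junctions.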